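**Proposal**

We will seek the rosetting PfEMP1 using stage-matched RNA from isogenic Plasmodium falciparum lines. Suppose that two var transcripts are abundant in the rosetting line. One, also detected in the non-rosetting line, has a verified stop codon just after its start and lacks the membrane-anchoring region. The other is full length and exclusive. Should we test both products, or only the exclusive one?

**Review**

Mismatched parasite ages would be the usual objection, but the RNA is stage-matched. Dropping a shared transcript does resemble a filter that excludes unusual true cases, much as current-size requirements probably exclude valid recordings from tiny cells. In rosetting work, that can leave an exclusive, strongly staining passenger while losing the adhesin apparently displayed beside it.

For this to happen, however, the rejected candidate must be capable of doing the job. This one cannot encode a surface-anchored PfEMP1, so no adhesin is lost with it.

Take the second option. Express the full-length variant's NTS-DBLα, measure erythrocyte binding at 100 µg/ml, and confirm the assignment as usual by surface staining and rosette disruption with IgG at 0.1–100 µg/ml.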